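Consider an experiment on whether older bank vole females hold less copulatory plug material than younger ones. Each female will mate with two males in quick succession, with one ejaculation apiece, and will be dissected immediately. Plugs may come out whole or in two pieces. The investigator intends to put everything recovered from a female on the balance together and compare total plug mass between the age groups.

The quantity being compared is a total for each female. Origin becomes a problem when mass is credited to individual males. In bank voles, a mixed plug that splits has both males' protein in its cervical piece and only the second male's in its rear piece, so two pieces do not represent one male each. Whole plugs can be mixed too. A total, however, is the same whoever supplied the material. The investigator should weigh all the pieces together as planned and keep every plug in the comparison.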